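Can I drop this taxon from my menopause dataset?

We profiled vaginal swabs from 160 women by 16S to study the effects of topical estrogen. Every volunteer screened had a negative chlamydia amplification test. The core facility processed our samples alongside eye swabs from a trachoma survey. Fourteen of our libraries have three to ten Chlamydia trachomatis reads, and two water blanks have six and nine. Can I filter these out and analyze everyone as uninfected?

Yes, filter the reads and keep everyone's negative label. Your water blanks contain as many chlamydial reads as the participants do, so the signal is at the level of laboratory background. The eye swabs are a likely source.

Such reads deserve different treatment when chlamydia is common in the cohort and the blanks are clean. At two-thirds prevalence, a test with 95% clinical sensitivity leaves about 9% of negatives infected, however good its detection limit. In that setting you would confirm by qPCR on separate specimens and reclassify. You have no diagnosed infections and nothing above background, so these reads give you no reason to do that.

Follow your normal decontamination procedure. Flag the variant using the blanks, remove it from every library and recalculate relative abundances. Ask the facility for its plate map and index assignments, and check whether other taxa came across by the same route. Describe the removal in your methods, then carry on with the estrogen comparison using all libraries that pass ordinary quality control.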